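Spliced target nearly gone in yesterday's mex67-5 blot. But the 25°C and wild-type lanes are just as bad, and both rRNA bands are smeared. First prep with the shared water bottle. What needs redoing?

Redo the RNA preps and the blot. Smeared rRNA in every lane, controls included, means general degradation, so this blot says nothing about mex67-5.

The shared water is the likeliest source of RNase. Replace it and anything made with it, and re-extract from frozen pellets if you have them. Otherwise, regrow and repeat the shift.

First, incubate known intact RNA in the shared water and in fresh RNase-free water for an hour at 37°C, then run both beside an untreated aliquot. If only the shared water degrades it, you have your culprit. If all three smear, clean the tank and replace the running and loading buffers. If none does, suspect extraction, and get frozen pellets straight into hot acid phenol and SDS.

Check for two sharp rRNA bands before blotting again.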